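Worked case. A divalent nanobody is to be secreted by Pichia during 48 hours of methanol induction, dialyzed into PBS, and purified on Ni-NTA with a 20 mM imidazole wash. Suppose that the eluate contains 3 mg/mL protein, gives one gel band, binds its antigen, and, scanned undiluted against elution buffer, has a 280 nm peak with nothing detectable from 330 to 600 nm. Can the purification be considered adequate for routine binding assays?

A single band is incomplete evidence, since compounds that adhere to a protein can be purified along with it and never appear in the lane. In this host, the known example is a yellow pigment that outlasts salt and imidazole, and is removed from nanobodies by washing the column with the detergent LDAO.

When that pigment is present, however, it absorbs broadly around 400 nm. The scan described covers the whole diagnostic range of 350 to 500 nm, at full sample strength, and finds nothing. A detergent wash would therefore have no detectable pigment to remove.

The results can be taken at face value. The ordinary procedure is adequate for this batch, which can be aliquoted and used in the assays.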